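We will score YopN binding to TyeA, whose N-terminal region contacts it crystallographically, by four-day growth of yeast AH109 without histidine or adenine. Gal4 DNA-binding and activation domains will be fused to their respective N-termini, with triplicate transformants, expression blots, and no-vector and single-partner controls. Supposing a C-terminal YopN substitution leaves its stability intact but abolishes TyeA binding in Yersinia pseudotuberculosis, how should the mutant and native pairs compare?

Growth in this assay requires YopN and TyeA to bring the two Gal4 domains together in the yeast nucleus, so the first consideration is whether the native pair can still meet. The activation domain is attached to the end of TyeA that contributes to binding and could conceivably obstruct it. To spoil the comparison, however, it would have to suppress binding almost completely. A contact made by an N-terminal helical region does not usually require a free terminal amino group, and standard fusions include a flexible linker. Serious obstruction is therefore unlikely, and it would be evident as failure of the native pair. The YopN fusion lies at the opposite end of the sequence from the substitution.

A second consideration is whether binding in yeast reflects binding in Yersinia. Yeast lacks the secretion apparatus and the SycN and YscB chaperones, but those chaperones bind the N-terminal part of YopN, whereas TyeA contacts the C-terminal part directly. A stable substitution that abolishes binding most probably disrupts that contact, and the defect should carry over. Some residual affinity could register with a sensitive reporter, but it would need to be appreciable to sustain growth under the stringent adenine selection. A faint haze without histidine is more readily explained by HIS3 leakiness, which the single-partner controls will show.

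The native pair should therefore grow within four days without histidine or adenine, while the mutant pair should show little or no growth and resemble the negative controls. Both should grow equally on medium that selects only for the plasmids. With comparable fusion levels on the blots, that contrast supports the conclusion that the substituted residue is needed for TyeA binding, although it does not measure how far the affinity has fallen.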